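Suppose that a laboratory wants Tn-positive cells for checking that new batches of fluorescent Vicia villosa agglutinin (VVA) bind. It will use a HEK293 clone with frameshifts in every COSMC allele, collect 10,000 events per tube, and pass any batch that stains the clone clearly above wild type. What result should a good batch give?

The control depends on closing a pathway by removing a single component. Where a substitute exists, some traffic continues, and any claim of total closure is unsafe.

That may well happen here. COSMC chaperones the enzyme that extends Tn into Core 1, and its homolog COSMC2 probably does the same job poorly. Even a complete knockout may therefore retain some Core 1, visible as weak peanut agglutinin staining, and should not be labelled Core 1-free.

The batch test, however, requires only plentiful Tn, and these knockouts display it strongly despite any residual extension. A good batch will stain the clone brightly and wild type much less. Use the clone as it is, compare the two at matched settings, and pass the batch on that difference.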